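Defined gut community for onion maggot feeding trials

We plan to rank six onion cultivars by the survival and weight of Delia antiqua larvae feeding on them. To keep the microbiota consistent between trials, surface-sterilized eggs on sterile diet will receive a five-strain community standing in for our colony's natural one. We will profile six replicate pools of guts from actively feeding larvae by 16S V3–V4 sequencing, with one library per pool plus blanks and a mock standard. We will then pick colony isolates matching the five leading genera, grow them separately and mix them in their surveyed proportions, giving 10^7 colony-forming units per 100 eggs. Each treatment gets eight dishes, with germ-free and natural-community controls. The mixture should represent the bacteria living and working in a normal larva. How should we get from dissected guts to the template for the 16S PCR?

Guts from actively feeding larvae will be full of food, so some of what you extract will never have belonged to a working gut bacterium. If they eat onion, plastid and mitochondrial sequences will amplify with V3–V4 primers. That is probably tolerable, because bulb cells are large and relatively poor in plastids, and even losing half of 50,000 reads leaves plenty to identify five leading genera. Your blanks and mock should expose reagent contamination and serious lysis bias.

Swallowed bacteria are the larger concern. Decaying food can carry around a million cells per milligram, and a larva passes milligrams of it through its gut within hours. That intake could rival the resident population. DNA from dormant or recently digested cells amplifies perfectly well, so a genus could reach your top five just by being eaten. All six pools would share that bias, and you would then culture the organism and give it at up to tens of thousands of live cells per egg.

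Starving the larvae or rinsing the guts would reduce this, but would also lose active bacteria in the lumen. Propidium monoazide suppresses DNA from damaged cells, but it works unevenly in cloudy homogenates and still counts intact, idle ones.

Before turning to RNA instead, I need to ask whether it would distort the recipe more than swallowed cells do. Your dose is divided among strains by cell number. A growing bacterium holds tens of thousands of ribosomes and a slow one far fewer, while each usually has only a handful of 16S genes. RNA proportions could thus give most of the inoculum to whichever genus already grows fastest. On sterile diet, with little competition, that head start might persist and harm the larvae, though results on whether RNA-based proportions are skewed or harmful differ between labs. Nor would RNA exclude live bacteria that are merely passing through. I would rather tolerate some DNA from food than risk that imbalance.

Use total DNA as the template. Dissect straight from the food, freeze the pools, lyse them by bead beating and purify the DNA for the 16S PCR, processing the blanks and mock alongside. This is a default that may not suit every host, so let your natural-community and germ-free dishes show whether the mixture supports normal survival and weight before you trust the cultivar ranking.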